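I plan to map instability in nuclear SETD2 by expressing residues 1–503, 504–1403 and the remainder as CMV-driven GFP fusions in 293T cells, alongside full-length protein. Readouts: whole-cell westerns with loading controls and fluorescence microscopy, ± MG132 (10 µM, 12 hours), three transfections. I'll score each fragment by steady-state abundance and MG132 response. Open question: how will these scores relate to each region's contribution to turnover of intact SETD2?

Let's ask what must hold for a fragment to represent its region: it has to meet the same degradation machinery as intact, nuclear SETD2. Cutting the protein also divides up its nuclear localisation signals. These fusions are roughly 80 to 160 kDa, too large for efficient passive entry, so any piece without a signal may remain largely cytoplasmic. It could escape a nuclear ligase and look stable, or be removed by cytoplasmic quality control. Cutting can likewise expose normally buried surfaces. Either effect could reverse our ranking, and a whole-cell western would not reveal why.

We also have synthesis mixed into both scores. Constructs of different lengths are expressed and transferred to membranes unequally, and 12 hours of MG132 can boost CMV-driven expression, so even a stable fragment may appear rescued.

Our scores will therefore describe each fusion in whichever compartment it occupies, and need not match its contribution to intact SETD2 turnover. We should use the microscopy to check localisation first, add a common nuclear localisation signal where needed, include a nuclear GFP control, and measure decay with a chase. We can assign a region responsibility if deleting it from full-length SETD2 slows turnover while the protein remains nuclear.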